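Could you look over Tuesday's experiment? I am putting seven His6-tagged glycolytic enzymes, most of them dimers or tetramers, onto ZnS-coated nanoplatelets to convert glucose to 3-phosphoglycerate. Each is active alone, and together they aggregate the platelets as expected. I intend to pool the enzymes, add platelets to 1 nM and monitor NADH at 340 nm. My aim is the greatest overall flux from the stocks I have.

Pooling will probably cost you flux. The tags grab hold almost immediately, so timing likely determines which enzymes end up adjacent. Put the platelets in buffer first, then introduce the enzymes individually from the glucose end onward, mixing gently and allowing 10 minutes each. Expect the reverse direction to be slowest. Also try adding one seventh of the platelets before each enzyme, which helps with quantum dots but is unproven with platelets. Experience elsewhere is uneven, so compare both with pooled and platelet-free samples in triplicate, matching enzyme concentrations and final incubation.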